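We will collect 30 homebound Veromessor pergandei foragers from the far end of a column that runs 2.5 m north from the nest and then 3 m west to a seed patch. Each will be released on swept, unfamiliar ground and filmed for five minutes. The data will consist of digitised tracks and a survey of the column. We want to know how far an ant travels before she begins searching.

These tracks will come from ants whose usual trip home runs east and then south. Such ants can make that change of direction without pheromone or familiar scenery, so labelling the first sharp turn as search could discard a whole segment of homing.

We will divide tracks at turns above 60° that persist for at least 20 cm, taking each segment's heading from its own origin. Each successive segment will receive a Rayleigh test, Z = nr², with n ants and mean resultant length r. Where headings cluster, we will compare their mean's 95% confidence interval with both leg bearings, each ±arctan(half-width/length), and with the directions of the fictive bend, fictive nest and release point.

A southward second segment will count as retracing even if the eastward run is well under 3 m, since ants may switch after only 40–80% of a leg. Search onset will be assigned to the first undirected segment, provisionally if few ants contribute to it. Because evidence for switching comes from few colonies, our own headings will decide the classification.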